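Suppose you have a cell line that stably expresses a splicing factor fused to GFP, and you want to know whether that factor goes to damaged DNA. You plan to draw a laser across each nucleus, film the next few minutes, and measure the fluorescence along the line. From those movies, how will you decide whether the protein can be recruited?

A protein that is able to accumulate at damage can still give you a flat trace. In U2OS cells, stably expressed SNRPA1-GFP makes little or no stripe. Inhibit transcription or splicing, or express more of it transiently, and the stripe appears. Had you filmed only the untreated line, you would have crossed it off. Perhaps most of the protein is tied up in splicing, although that explanation is unproven.

For other factors and cell types this behavior is not established, so treat a flat trace as something to follow up. Set up three dishes. Give one vehicle, one 50 μM DRB to inhibit transcription, and one 100 nM spliceostatin A to inhibit splicing. Wait an hour, then irradiate them all at the same settings, alongside cells expressing GFP alone.

If the stripe needs a drug, call it inhibitor-dependent, since it doesn't establish what the endogenous protein normally does. If nothing appears, confirm damage by γH2AX staining and try transient expression. Only when that also fails should you write "no detectable recruitment."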